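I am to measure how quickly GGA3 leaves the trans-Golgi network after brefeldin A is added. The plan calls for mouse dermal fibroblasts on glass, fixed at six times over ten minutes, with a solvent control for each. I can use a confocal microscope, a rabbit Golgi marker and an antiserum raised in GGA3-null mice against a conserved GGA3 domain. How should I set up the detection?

The solvent could disturb the Golgi by itself, but each time point has a control for that. What needs more thought is that I would be following one member of a family with a probe against a shared region, in cells where I am only assuming it is present.

Such a probe adds up everything it binds, weighted by abundance. If the intended protein is scarce, feeble binding to a plentiful relative can supply nearly the whole signal.

Here the relative is GGA1, which also works at the trans-Golgi network. Mouse dermal fibroblasts make plenty of it and barely detectable GGA3. I might get a beautiful release curve for GGA1 and give it the wrong name. I can't tell how strong that staining would be, since the evidence for cross-reaction comes from blots.

The immunized mice had their own GGA1, but tolerance is no evidence of specificity: serum from GGA3-null animals can still recognize it. So abundance comes first. I'll blot 25 µg of lysate from these very fibroblasts beside mouse brain and probe for all three GGAs, with about 2–8 ng of purified standards on each blot. If GGA3 is undetectable, I'll move to human fibroblasts, where it is readily seen. Then I'll stain control cells alongside verified GGA3 and GGA1 knockdowns under identical conditions. Signal that is lost only with GGA1 belongs to GGA1. I'll start the time course once I have staining that disappears with GGA3.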